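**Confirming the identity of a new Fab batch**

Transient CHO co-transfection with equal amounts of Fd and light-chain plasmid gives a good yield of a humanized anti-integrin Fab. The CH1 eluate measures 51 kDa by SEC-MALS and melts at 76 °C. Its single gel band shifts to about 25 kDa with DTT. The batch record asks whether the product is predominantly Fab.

**Problem.** These results cannot tell you. Some humanized heavy chains bypass BiP retention and are secreted as stable, disulfide-linked Fd homodimers despite light-chain expression. These pass all four checks and can be a large share of the product. Positive antigen binding would not exclude them.

**Diagnosis.**

1. Run non-reduced intact LC-MS, which is the deciding test. Look for Fd–light, Fd–Fd and light–light, allowing for modifications and subtracting 2 Da per disulfide.
2. Resolve the reduced chains and determine the calibrated molar Fd:light ratio, R. For a mixture containing only Fab and Fd dimer, the dimer fraction is (R−1)/(R+1).
3. Transfect Fd alone and purify it identically. Plentiful dimer shows susceptibility and supplies a standard, but does not measure this batch's contamination.

**Remedy.** If dimer appears, try a fivefold excess of light-chain plasmid. Light-chain affinity capture should also work, although this is unproven. Persistent cases may need interface mutations in heavy-chain CDR2 or CDR3. Recheck mass and binding after each change.

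Until pairing is measured, record the batch as "consistent with Fab, Fd homodimer or a mixture."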